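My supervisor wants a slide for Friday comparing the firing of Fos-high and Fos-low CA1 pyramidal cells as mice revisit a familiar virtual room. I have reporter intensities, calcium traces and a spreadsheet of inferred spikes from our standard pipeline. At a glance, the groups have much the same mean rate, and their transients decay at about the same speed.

Most people would plot the two means under the heading "No difference in firing". That requires equal fluorescence per spike, and in slices Fos-induced CA1 cells give less. Their decay and intrinsic electrophysiology remain similar, so my matching decay times are no comfort. Our pipeline probably misses more Fos-high spikes.

My slide will therefore say: "Inferred rates are similar. Fos-high cells may fire more, or in a different pattern, given their smaller spike-evoked transients ex vivo." I will show transient rate, amplitude, duration and integral separately, and mention that the slice evidence is limited.

To get a number, I will propose imaging neighbouring induced and non-induced cells with our own indicator and expression method while triggering counted spikes and bursts in current clamp. The high-to-low ratio of integrated ΔF/F per spike gives g. If responses are roughly linear, dividing our high-to-low ratio of integrated ΔF/F per second by g estimates the firing ratio, with uncertainty propagated across mice. Running those traces through our pipeline at realistic noise will show whether thresholds worsen the loss.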